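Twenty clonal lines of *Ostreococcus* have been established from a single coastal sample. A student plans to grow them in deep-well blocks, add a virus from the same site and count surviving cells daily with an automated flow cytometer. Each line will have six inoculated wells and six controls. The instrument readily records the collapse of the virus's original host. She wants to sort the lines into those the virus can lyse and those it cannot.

Test every line in soft agarose as well as in the wells, and classify it separately for each format.

**Question 1. Why are precise counts and six replicates insufficient?**

They all describe cells in liquid. A line that keeps growing there may still clear in agarose. Among less susceptible hosts, something like half of plate positives might be missed, although evidence is narrow and she must compare formats to learn her own rate. Occasionally only liquid reveals lysis, so she needs the wells too. Success with the original host proves little, because highly susceptible strains tend to lyse either way. Whether the difference comes from growth conditions, dose or ease of detection is unresolved.

**Question 2. What should she set up?**

She should split each exponentially growing starter between the assays, keeping lysate, light and temperature the same and running any reference viruses alongside. One portion goes into medium with 0.15% agarose and receives two 3 µl spots. After seven days, she grades clearing as strong, small or turbid, or absent.

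The other portion starts in wells at about 10^6 cells and 10^7 particles per ml. She divides infected by control cell counts over roughly fifteen days, examining the full curve for delayed loss or recovery. She also counts virus in all cultures and computes ln(final concentration / initial concentration), checking increases by titration on the original host against a cell-free control.

**Question 3. How should she classify a line that clears only on plates?**

She first repeats the tests with diluted lysate. Separate plaques at high dilution indicate propagation, whereas a concentrated spot might clear without it. If the disagreement persists, the line is assay-dependent, with plate lysis, liquid lysis and production listed individually. Two negatives would mean only that no lysis was detected. Any line unable to form a lawn needs several liquid doses and a conclusion confined to liquid.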